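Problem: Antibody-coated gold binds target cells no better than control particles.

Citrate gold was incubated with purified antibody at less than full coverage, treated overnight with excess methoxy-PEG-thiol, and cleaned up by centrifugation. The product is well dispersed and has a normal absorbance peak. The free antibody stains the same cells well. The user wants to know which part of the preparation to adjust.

Likely cause: The particles may carry almost no antibody. Protein held by adsorption alone can drop below detection during long thiol treatment and washing, probably because thiol takes its place. Adding it first or leaving free surface does not ensure that it stays.

Confirmation: This does not happen in every laboratory, so assay your supernatants before and after the PEG step. Also treat washed particles with DTT and hot SDS, and run the released protein on a fluorescently stained gel beside unmodified and PEGylated standards. Record a missing band as below the faintest visible standard.

Remedy: Give the antibody a sulfur-terminated tether.

1. React it with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Use 2.5 linkers per IgG or 20 per single-domain antibody.
2. Incubate the product with bare gold for two hours at 4 °C, keeping below the input that causes aggregation.
3. Backfill and wash as before.

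Expect to keep about half the input, but measure each lot and retest it on cells against PEG-only gold.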